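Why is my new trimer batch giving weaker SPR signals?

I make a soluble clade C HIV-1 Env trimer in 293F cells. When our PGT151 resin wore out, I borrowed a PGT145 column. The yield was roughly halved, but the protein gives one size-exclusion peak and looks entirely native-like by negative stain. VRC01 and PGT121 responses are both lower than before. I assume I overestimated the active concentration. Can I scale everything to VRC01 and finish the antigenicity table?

Best answer: The yield fell by half when you changed antibodies, which suggests that PGT145 is keeping only part of your trimer population. Env is a mixture of glycoforms, and a column selects whole molecules, with all their distant glycans. Apex selection can therefore lower CD4-site and V3-glycan binding while every particle looks native. Scaling to VRC01 could erase a real difference and distort the rest of your table.

1. Check for other signs of selection, such as low PGT145 stoichiometry or shallow or plateauing curves in existing neutralization data. Complete neutralization would not rule it out.
2. Divide one harvest among PGT145, fresh PGT151 and a less selective reference such as 2G12, then run identical size exclusion. This matters most, because it separates the column's effect from batch variation and shows whether your old material was skewed too.
3. Capture equal amounts for SPR and probe the apex, V3-glycan, CD4-site, outer-domain glycan, interface, fusion-peptide and gp41 epitopes. Treat none as a constant.
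4. Read binding level separately from dissociation, since an antibody can hold just as tightly to fewer sites. Titrate Fabs and calculate Fabs per trimer as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).
5. Compare any differences with site-specific glycan mass spectrometry. A global profile can conceal opposite changes at individual sites.
6. Adopt the column that preserves the epitopes you need, and name it in your table.

Provisionally, expect VRC01 and PGT121 binding to be higher after PGT151 or 2G12 purification. That direction rests on one genotype, and the glycan explanation is correlative, so let your divided harvest establish both sign and size.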